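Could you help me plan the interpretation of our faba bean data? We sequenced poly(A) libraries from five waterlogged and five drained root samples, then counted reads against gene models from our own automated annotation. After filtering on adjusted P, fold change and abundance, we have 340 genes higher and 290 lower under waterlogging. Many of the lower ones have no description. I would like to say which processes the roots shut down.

First establish how many of those 290 represent mRNAs. Annotations can list ribosomal DNA segments as genes, as soybean's Wm82.a2 does. These models collect residual rRNA even after poly(A) selection, so one difference in rRNA content can push dozens through your filters together.

Search all your transcripts against nuclear and organellar rRNAs. Flag matches of about 90% identity over 100 bases, and inspect borderline ones. Then recount each direction with and without flagged models. Keep ribosomal protein genes, which make real mRNAs.

Next, calculate f, each library's rRNA reads divided by total reads, counting each read once. Plot it by treatment and extraction batch. After normalization to mRNA, flagged models should shift together by roughly the between-group ratio of f/(1−f).

Drop those models, keep one entry per locus, renormalize and retest before assigning processes. Inspect any remaining hits that follow f within a treatment.

This plan rests on limited soybean evidence, so let your recount show whether it matters here. If your annotation lacks such models, expect little change.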